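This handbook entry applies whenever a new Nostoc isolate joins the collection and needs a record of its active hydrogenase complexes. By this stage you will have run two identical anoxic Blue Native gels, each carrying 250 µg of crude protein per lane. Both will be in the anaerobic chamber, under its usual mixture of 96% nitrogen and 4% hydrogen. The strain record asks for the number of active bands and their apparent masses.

1. Seal one gel in a gas-tight jar with anoxic buffer and 1 mM benzyl viologen, because air interferes with staining.
2. Flush with 100% hydrogen at the vented station and maintain that atmosphere. Chamber gas supplies about twenty-fivefold less substrate and can hide even a major complex.
3. Photograph the unopened jar until no new bands appear, so that slow forms are counted. Use this gel for the record.
4. Stain the second gel identically under chamber gas, for comparison only. The effect is documented for just one enzyme, so check each isolate.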